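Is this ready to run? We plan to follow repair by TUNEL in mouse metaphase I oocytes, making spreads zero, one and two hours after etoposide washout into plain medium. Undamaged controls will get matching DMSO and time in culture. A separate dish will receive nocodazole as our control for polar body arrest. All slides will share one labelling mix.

Most people would ask about solvent effects, but your matched DMSO controls cover those.

I paused instead over counting something by its accessibility, since a covered target reads as a scarce one. An abundant HIV envelope protein, for instance, can barely stain when a sugar chain shields the antibody's site. In oocytes, TUNEL can fall despite persisting breaks, probably because disorganised bivalents exclude the enzyme.

That disorganisation needs damage and spindle loss together. Your damaged oocytes recover with their microtubules, and the nocodazole dish contributes nothing to the repair curve.

Go ahead as planned. Image all slides at the same settings, subtract the matching undamaged signal, and express each time point as a fraction of the signal at washout.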